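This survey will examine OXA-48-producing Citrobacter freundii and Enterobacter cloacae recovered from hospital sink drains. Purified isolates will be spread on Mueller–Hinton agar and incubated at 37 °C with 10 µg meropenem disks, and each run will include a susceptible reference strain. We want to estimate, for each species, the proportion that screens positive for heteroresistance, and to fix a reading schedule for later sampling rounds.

An empty inhibition zone shows only that nothing has become visible so far. Klebsiella pneumoniae with OXA-48-like enzymes can produce colonies there between 20 and 40 hours. For our two species this is a possibility that needs checking, because it would make an overnight estimate too low.

We will take diameters at the standard time and image every plate at 20 hours. Empty zones will remain undetermined while those plates and the reference strain continue incubating to hour 40. In-zone growth of the reference strain will trigger a rerun.

For each species, the presumptively positive proportion will be the number of isolates with in-zone colonies by 40 hours divided by the number validly tested. Isolates first positive after 20 hours will also be listed separately. We will not present this proportion as the prevalence of heteroresistance. Even beside a clean reference zone, late colonies could be ordinary survivors of enzymatic drug depletion, and 40 hours may not catch everything.

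If a representative set shows nothing new on the second day, later rounds may use overnight readings for those strains and materials. Otherwise we will retain the 40-hour endpoint.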